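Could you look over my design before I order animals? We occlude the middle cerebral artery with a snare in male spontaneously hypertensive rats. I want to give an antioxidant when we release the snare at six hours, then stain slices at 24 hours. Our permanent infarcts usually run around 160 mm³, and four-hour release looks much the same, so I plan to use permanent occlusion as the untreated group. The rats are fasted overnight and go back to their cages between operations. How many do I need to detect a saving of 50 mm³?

The detail that matters is that your treated rats get blood back at six hours while your controls never do. Your four-hour result shows that reflow has stopped helping, but it can start doing harm later. In this model, plan for untreated six-hour release to give about 1.5 times the permanent volume, or roughly 240 mm³ for you. A drug that saved 50 mm³ would leave 190 mm³ and look harmful beside your controls.

1. Add a vehicle group released at six hours, and judge the antioxidant against it. This is the essential change. Keep a concurrent permanent group to show what reopening itself does, and include shams.

2. Pilot the untreated groups first. The overshoot rests on limited evidence, and results differ between labs. Pilot any other late release time separately.

3. For 80 percent power at a two-sided 5 percent level, use n = 16 × (SD / difference)² + 1. A starting SD of 45 mm³ gives 14 rats per group. Update that from the pilot and add animals for exclusions.

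4. Confirm reflow by eye, match anesthesia and feeding, and check glucose before release, because it rises when fasted rats eat between operations. Collect every brain 24 hours after occlusion began.

5. Calculate volume by summing (contralateral hemisphere area − surviving ipsilateral area) × slice thickness. Do not expect this correction to remove the overshoot. Report swelling separately as the contralateral to ipsilateral hemisphere ratio, which drops below 1 with edema.

6. If vehicle infarcts exceed permanent ones, look for greater swelling and undamaged shams before blaming the surgery. If they match, verify that the arteries reopened.

Keep your conclusions to the 24-hour endpoint. Residual edema may contribute to the excess, and greater lasting tissue loss has not been established.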